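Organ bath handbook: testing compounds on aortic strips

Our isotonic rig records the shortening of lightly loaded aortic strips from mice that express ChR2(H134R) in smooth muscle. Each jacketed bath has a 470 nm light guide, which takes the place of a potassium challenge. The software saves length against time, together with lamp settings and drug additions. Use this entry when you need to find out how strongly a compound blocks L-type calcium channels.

The usual approach is to choose a stimulus giving nearly maximal shortening, but with light this underestimates block. Dim light works through depolarization and native channels. Bright light contracts the muscle almost fully without L-type channels, apparently by letting calcium through ChR2. Strips lacking ChR2 cannot reveal this.

1. Measure irradiance where the strip hangs, because glass and distance alter what arrives. Use neutral density filters if needed for steady output at 0.01 mW/mm².
2. Record shortening from about 0.01 to 7 mW/mm², with closely spaced settings below 0.2. Hold each for about seven minutes, since the contraction settles slowly.
3. Repeat in 1 µM nifedipine to see what survives full block. Confirm that the drug nearly eliminates the KCl response, which shows it is working.
4. Fit both series to T = Tmax/[1 + (EL50/I)^s]. Here T is shortening, Tmax its maximum, I intensity, EL50 the half-maximal intensity, and s the slope. Calculate 1 − T(nifedipine)/T(control) throughout, because this is the most inhibition a pure L-type blocker can show.
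5. Find the highest intensity where that value is at least 0.95, and work below it. This choice matters most, and it is worth giving up well over half the signal.
6. Stay at or below 0.1 mW/mm² unless you have verified stable intracellular pH. ChR2 passes protons, and minutes of stronger light can alkalinize cells.
7. Test compounds on fresh strips, with nifedipine as a positive control. If substantial shortening survives nifedipine, dim the light. Check that your compounds tolerate illumination, since degradation would also hide block.
8. Confirm hits by recording calcium currents, because drugs acting elsewhere can weaken contraction too.

These intensities are guides from the aorta of one mouse line, and the calcium route is inferred from drug effects. Repeat both curves whenever the vessel, line, or rig changes.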